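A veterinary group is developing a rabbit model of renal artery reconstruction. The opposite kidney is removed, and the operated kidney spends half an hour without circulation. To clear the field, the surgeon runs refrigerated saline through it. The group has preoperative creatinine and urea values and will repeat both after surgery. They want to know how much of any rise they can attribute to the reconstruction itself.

Start with what produces the rise. As a bookkeeping approximation,

rise = ischemia effect + repair effect + flush effect.

Attributing everything beyond ischemia to repair assumes that flushing is harmless. Yet sodium pumps fail without oxygen, and saline replaces buffered blood with unbuffered salt, plausibly encouraging swelling. In male rats, 30 minutes of warm clamping is mild, whereas adding cold saline can intensify and prolong the damage.

Each term therefore needs its own subtraction, with ischemia time held equal:

1. Clamp only minus sham estimates ischemia.
2. Unflushed repair minus clamp only estimates repair.
3. Flushed repair minus unflushed repair estimates flushing.

The last term depends on the fluid, so estimate it for saline and HTK preservation solution at both 4 and 15 °C. Rat experience suggests that saline harms similarly at either temperature, making HTK at 4 °C the better starting choice, although it is not proven better than no flush.

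Even the rat evidence is mixed, and rabbits may differ. Check these contrasts in a pilot, following creatinine, urea and tubular necrosis on days 1, 3 and 5.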